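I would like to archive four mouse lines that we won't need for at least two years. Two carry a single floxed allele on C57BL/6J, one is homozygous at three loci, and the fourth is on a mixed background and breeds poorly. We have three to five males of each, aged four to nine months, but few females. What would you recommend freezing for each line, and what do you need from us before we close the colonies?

I'd freeze sperm from all four now, adding embryos where the whole genotype matters.

- For each floxed line, sperm from two or three males is enough.
- For the triple homozygote, also bank 200 to 300 embryos from homozygous parents, since sperm alone means several generations of rebreeding.
- Start with the poor breeder. Add IVF embryos from its own females if the mixed background matters, because recovery with B6 eggs changes it.

Please send allele details, backgrounds, genotyping protocols, health reports, birth dates, breeding records and fresh tissue to confirm genotypes. Keep every female, and breed young egg donors now for the embryo lines.

Close each colony only after a test thaw yields correctly genotyped embryos or, ideally, pups, and the stock is split between two tanks.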